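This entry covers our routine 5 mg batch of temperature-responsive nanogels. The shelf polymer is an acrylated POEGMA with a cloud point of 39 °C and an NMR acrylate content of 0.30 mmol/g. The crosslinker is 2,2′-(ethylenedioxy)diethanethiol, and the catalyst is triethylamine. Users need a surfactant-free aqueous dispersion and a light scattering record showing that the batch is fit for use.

1. Dissolve the polymer in 10 mL of tetrahydrofuran (THF). Do not substitute water, because heating an aqueous mixture can yield convincing particles that are not effectively crosslinked.
2. Add 137 µL of 1 mg/mL dithiol in THF, giving one thiol per acrylate, followed by catalytic triethylamine. Having all three together in THF matters most, since co-precipitation is thought to enclose the reagents within the particles.
3. Add the fresh mixture dropwise to 30 mL of deionized water at 70 °C, stirring hard. Delay allows premature reaction, and salt enlarges the particles.
4. Continue heating for two hours to crosslink. Leave the flask vented in the hood throughout, as THF boils at 66 °C.
5. Record diameter and scattering intensity hot, at 20 °C and hot again. Accept batches that swell and contract, since hot size alone proves nothing about bonding.
6. If cold scattering drops to near background, repeat the NMR and adjust the dithiol and amine. These amounts derive from one copolymer and may need tuning.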